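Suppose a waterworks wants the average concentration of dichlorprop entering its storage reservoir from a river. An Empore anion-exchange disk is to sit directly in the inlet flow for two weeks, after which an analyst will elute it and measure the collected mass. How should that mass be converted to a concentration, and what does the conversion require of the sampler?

A disk far from equilibrium clears herbicide from R litres of water daily. After t days at average concentration C, it holds M = RCt, so C = M/(Rt).

Measuring M requires processing the disk. That can get difficult after about a week in river water, when bare disks can start to weaken, though the indications are anecdotal and field behaviour is unsettled. R must also be reproducible and uptake linear, yet bare disks can vary more and near equilibrium earlier.

Both requirements favour a 0.2 µm polyethersulphone cover. Because it adds no noticeable lag, t needs no correction, but R must be calibrated for covered disks.

Linearity is conventionally assumed until halfway to equilibrium. Covered disks can reach that in about six days for dichlorprop, remaining nearly linear to about ten.

Bare disks would need a durability test in the inlet water, with one-to-four-day detection screening as an exploratory start. For this average, cover the disks, run two consecutive seven-day exposures and take the mean of the two concentrations.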